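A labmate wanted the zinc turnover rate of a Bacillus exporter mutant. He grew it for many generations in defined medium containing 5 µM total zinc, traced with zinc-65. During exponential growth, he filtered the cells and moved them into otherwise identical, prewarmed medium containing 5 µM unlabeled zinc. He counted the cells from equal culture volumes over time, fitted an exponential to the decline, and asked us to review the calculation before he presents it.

The total zinc concentration is 5 µM on both sides of the transfer. Only the isotope composition changes, so the cells experience the same zinc supply to which they have already adjusted.

A chase becomes misleading when it raises external metal toward the strain's inhibitory concentration. Influx can then exceed export capacity, and the surplus may inhibit the cells or dilute their tracer, slowing label loss. Exporter mutants are especially vulnerable. Here, however, the transfer imposes no extra dose, and there is no reason to repeat the work with a weaker chase.

His usual analysis is appropriate. He should fit C(t) = C0 × exp(−kt) for each culture, confirm that the fitted C0 agrees with the measured starting load, and report k with the fraction of label retained. The initial rate of label loss is k × C0. Sampling equal culture volumes also keeps cell division from masquerading as release. Provided the curves fit well, he can present k as the rate constant for label turnover during growth in 5 µM zinc.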